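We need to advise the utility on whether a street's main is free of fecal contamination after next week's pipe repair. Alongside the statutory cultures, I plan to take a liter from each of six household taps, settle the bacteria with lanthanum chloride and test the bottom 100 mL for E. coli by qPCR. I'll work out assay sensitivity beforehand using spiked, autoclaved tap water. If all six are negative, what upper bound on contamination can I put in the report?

Most people would take the sensitivity from the autoclaved water and quote it as the bound. That can make the main look cleaner than you have shown it to be. Lanthanum alone may catch over 60% of the bacteria in autoclaved water and just 10% or less in water straight from a tap. At that level your settled portion is no richer than the original sample, and your bound would be several times too low.

Before the repair, settle the question with water from that network.

1. Fill four one-liter bottles and do not autoclave them. Spike each with around 10⁶ CFU of E. coli.
2. Dissolve 1.68 g of sodium bicarbonate, giving 20 mM, in two bottles.
3. Next, dose all four with LaCl₃ to 0.2 mM. Mix for 20 minutes and give them an hour to settle.
4. Transfer the upper 900 mL to another vessel, homogenize the remainder and quantify DNA from both by qPCR.
5. Calculate capture as (floc concentration × 100) divided by (floc concentration × 100 + supernatant concentration × 900).

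With bicarbonate, about four fifths or more of spiked E. coli typically ends up in the floc. Some tap water gives good capture without it, though, so let your bottles decide. More than 60% with lanthanum alone means you can skip it, while a clear rise from near 10% means you should use it throughout.

Don't turn that percentage directly into a bound. It isn't absolute recovery, and it gets less dependable as counts drop. Run low spikes in non-autoclaved mains water through the whole chosen procedure and find the lowest level you reliably detect. Cells from real contamination may not behave like spiked ones.

Report negatives as "not detected" at that spike-based limit, and leave formal clearance to the statutory tests. If neither recipe reaches the limit the utility needs, use a different concentration method for these samples.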